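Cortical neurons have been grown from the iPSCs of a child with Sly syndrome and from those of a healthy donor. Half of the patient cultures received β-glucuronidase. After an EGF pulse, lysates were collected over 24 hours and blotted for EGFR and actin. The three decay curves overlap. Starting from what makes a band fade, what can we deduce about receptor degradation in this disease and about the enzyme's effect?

A band fades only after uptake, sorting and digestion. Ignoring new synthesis, fraction lost = fraction internalized × fraction of that reaching lysosomes × fraction of that digested. Each factor depends on the receptor, so normal EGFR loss can coexist with a treatable block for other cargo.

Therefore, also stimulate the raft-dependent coxsackievirus and adenovirus receptor (CAR) with canine adenovirus type 2 fiber knob protein in all three groups. Use neurons, since progenitors can appear normal. Compare 100 × (receptor/actin) ÷ (baseline receptor/actin) separately for each receptor. Persistence of CAR alone indicates a cargo-selective defect, although entry route remains an unproven explanation.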